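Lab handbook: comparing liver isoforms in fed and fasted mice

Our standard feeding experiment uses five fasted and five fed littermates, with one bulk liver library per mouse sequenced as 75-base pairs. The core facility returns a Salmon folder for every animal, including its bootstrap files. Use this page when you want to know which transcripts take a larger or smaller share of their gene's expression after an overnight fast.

The usual habit is to test Salmon's estimates directly. That ignores the variance added when a read could belong to several isoforms, and it can make DEXSeq's false discovery rate several times the stated level.

1. Load the folders with catchSalmon and form `catch$counts / catch$annotation$Overdispersion`. This restores roughly negative binomial behavior for edgeR, limma and gene-level DEXSeq.
2. Reserve the undivided estimates for satuRn, because dividing lets more false hits reach its top ranks. Skip DRIMSeq, which stays too liberal regardless.
3. Create a DGEList with gene identifiers, then apply filterByExpr and normLibSizes. Doing this after division means both see the counts being modeled.
4. Run glmQLFit, then diffSplice with the identifiers and fasting coefficient (minimum edgeR 4.6, limma 3.64). With five mice per group, it keeps false discoveries controlled while finding much that satuRn misses.
5. Report topSplice's t-tests, because they address individual transcripts.
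6. Plot biological coefficient of variation against abundance before and after dividing, since not every lab sees the same benefit. Ambiguous transcripts should settle onto the curve.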